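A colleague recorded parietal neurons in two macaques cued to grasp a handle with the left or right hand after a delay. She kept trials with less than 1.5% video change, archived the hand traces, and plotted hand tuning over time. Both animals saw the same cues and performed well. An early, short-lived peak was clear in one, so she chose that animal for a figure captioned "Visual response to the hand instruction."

Identical cues produced the peak in only one monkey, which raises the question of whether the two waited differently. Tiny instruction-specific twitches can pass a 1.5% threshold and generate apparently visual tuning.

She should predict the instructed hand from each monkey's accepted cue and delay traces, referenced before the cue, comparing cross-validated linear discriminant accuracy with shuffled labels. If only the monkey with the peak has informative motion, the caption should say "possibly movement-related," and her claims should rest on the other animal. Two animals cannot establish the cause.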